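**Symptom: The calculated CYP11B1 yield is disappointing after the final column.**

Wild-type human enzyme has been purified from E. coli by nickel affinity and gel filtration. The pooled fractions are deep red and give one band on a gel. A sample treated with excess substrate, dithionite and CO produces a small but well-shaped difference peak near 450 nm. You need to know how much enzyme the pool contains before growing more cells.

**Likely cause:** The enzyme may be present but uncounted. Only ferrous heme binds CO, and dithionite leaves some CYP11B1 ferric however much substrate is present. Subtracting spectra conceals this fraction.

**Diagnosis:** View the absolute spectrum against matched buffer. A band persisting near 392 nm after dithionite and CO reveals unreduced protein.

**Remedy:** Start again with roughly 1 µM enzyme, replacing the substrate with 5 mM Cymal-5, which permits complete formation of the CO complex. Scan after adding a few grains of fresh dithionite, then introduce CO and follow the 448 nm band to its maximum. Confirm that the 392 nm band has gone before subtracting the pre-CO scan. In a 1 cm cuvette, the pool concentration (µM) equals (ΔA450 − ΔA490) × dilution factor / 0.091.

**If conversion stalls or a 420 nm band grows:** Treat that figure as a minimum. Saturate a separate, unreduced sample with 400 µM 11-deoxycorticosterone and use A393 × dilution factor / 0.096. This general P450 coefficient can count inactive heme too, so it requires pure protein and a complete shift to high spin.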